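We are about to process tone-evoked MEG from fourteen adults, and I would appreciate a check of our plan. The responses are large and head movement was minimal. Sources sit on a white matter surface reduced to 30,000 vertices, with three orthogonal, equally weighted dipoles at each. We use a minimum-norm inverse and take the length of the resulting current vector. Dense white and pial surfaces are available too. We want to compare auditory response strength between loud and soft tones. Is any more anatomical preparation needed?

Your source space is ready to use. Extra work on orientation pays when each location has a single dipole locked to an anatomical direction and the recordings are clean. In that setting, replacing white-surface normals with white-to-pial vectors changes directions by about 25°, enough to affect fit, whereas refining the normals gives only about 10°, which is too little to resolve.

You have three equally weighted components at every vertex, so no anatomical direction is imposed. Rotating those three axes would leave both the fields they can produce and the length of the estimated current vector unchanged.

Go ahead with your plan. Check the co-registration, calculate the three-component lead fields, and estimate the noise covariance from the prestimulus periods. Build one inverse operator per person and apply it to both conditions. Match the trial counts, since noise inflates vector length. At each vertex, take √(x² + y² + z²), where x, y and z are the component amplitudes. Average within your predefined auditory region and time window, then make a paired comparison of loud and soft tones.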